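When observations pass through one fallible step, they can agree and all be wrong. In protein evolution, every winning clone may carry the same mutation, which therefore looks beneficial. Yet it may be neutral, having dominated the library before selection, possibly through a cloning bottleneck. The winners simply inherited it.

Similarly, cell biologists time protein export by releasing a fluorescent cargo from a tether. After long starvation it can lag while other assays look normal, possibly because release is slow. More cargoes on that tether cannot settle the matter. In both cases, repetition preserves the weakness.

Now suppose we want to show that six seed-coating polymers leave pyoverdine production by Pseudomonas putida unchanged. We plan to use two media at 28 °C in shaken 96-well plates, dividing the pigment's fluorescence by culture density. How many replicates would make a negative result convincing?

Every replicate would grow in the same container, and repeating a measurement cannot average away a bias common to all. The plate is our single library, our single tether. If wells already restrict production, perhaps through poor oxygen supply, inhibition could disappear, and more replicates would only make us surer of a false negative.

In P. aeruginosa, compounds that look inactive in plates in two media can reduce pyoverdine in flasks. For P. putida this is only a suspicion, so spend your replicates testing it. Run at least three biological replicates in plates and three in flasks, with 5 mL in 50 mL at about 180 rpm. Test each polymer at the highest screened dose that leaves growth normal, against each format's own solvent controls. Report no substantial effect only if both confidence intervals exclude a meaningful change.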